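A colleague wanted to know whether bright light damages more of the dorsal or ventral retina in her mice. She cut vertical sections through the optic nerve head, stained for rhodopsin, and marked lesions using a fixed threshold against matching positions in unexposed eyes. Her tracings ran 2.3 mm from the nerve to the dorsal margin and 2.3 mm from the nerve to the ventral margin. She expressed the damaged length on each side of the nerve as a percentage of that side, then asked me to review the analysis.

I first checked whether her dividing point gives true halves. Splitting at the nerve misleads when the nerve lies away from the midpoint of the retinal arc and damage falls between the two. That happens in adult zebrafish, where the nerve is ventral and a mostly ventral band of rod loss can be scored as dorsal. Converting to percentages cannot rescue damage assigned to the wrong side.

Her tracings settle the matter. The full arc is 4.6 mm, so its midpoint is 2.3 mm from either margin, exactly where the nerve is. No tissue lies between the landmarks, and dividing at the midpoint would return the numbers she already has.

She should go ahead with the split at the nerve. For each mouse, she should subtract the ventral percentage from the dorsal percentage and summarize those paired differences across animals. The result describes how far rod damage extends in each half. If she also wants the fraction of rods lost, she will need cell counts at defined distances from that same point.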